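Seeing a cultured neuron fire readily just after its neighbour is patched, you might call it naturally excitable. You could well be wrong. The pipette's approach mechanically launches a calcium wave, and neighbours that respond remain easier to excite for several minutes.

You could similarly mistake freshly replated bone precursor cells for an unhealthy culture. Replating alone switches on one of their stress signals for hours, possibly because spreading tightens the membrane, and by the next day it has subsided. In both cases, getting ready to measure changes the cell.

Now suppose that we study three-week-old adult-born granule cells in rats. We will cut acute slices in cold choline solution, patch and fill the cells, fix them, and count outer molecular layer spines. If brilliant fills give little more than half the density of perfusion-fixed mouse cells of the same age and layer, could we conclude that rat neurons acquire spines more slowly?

Only the rat cells are disturbed while still able to react. Slicing and filling correspond to the approaching pipette or the replating, and spine density to the firing or stress signal. If young spines retract, we would mistake a difference of method for one of species. But those other responses fade, and we don't know that waiting restores spines.

Nor can analogy give the direction, since sliced CA1 gains spines. We have to know that young mouse granule cells can read about 45% lower after filling than after perfusion, despite bright labelling, while treatment ratios roughly hold. Retraction is an unproven explanation, and in rats the loss itself is only a suspicion. Check it by dividing filled rat density by matched, perfused rat density, and compare the species using perfused tissue with the same marker at similar brightness.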